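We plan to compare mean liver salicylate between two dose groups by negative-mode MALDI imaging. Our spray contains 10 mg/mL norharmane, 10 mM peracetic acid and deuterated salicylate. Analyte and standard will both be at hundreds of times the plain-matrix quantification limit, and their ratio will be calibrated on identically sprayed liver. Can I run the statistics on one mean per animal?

Best answer: You have an enhancer fixed at one fairly high level, and aids of that sort can become hindrances past their optimum. Peracetic acid does. It helps near 5 mM, does little at 1 mM, and gives less signal than plain matrix at 10 mM, probably partly because crystals coarsen. That is why people seeking sensitivity need close concentration steps and a microscope.

To change your answer, though, the loss would have to reach the quantity you report or push peaks into the noise. Your deuterated standard shares the suppression, so it cancels in the ratio, and losing even two thirds of the intensity leaves ample signal.

Keep your spray. Convert ratios using the liver calibration, average within each animal, and compare the groups with animals as the replicates.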